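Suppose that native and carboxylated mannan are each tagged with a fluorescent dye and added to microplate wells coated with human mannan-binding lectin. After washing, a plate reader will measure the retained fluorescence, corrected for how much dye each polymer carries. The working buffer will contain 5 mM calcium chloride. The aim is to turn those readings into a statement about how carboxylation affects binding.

Start with what makes up a reading. It is background plus fluorescence from polymer that bound and survived washing. For polymer concentration c in buffer b, define the retained fraction using the dye-corrected readings:

R(c, b) = (carboxylated reading − blank) / (native reading − blank).

This ratio describes the polymers independently of the buffer only if a change of buffer scales both signals equally. In bead sandwiches with this lectin, that condition fails. Carboxylated mannan gives less signal, and increasing calcium chloride from 5 to 30 or 100 mM raises the numerator while leaving the denominator unchanged. R moves toward one without reaching it. The size of that movement is poorly known, and its occurrence in a direct plate assay needs testing. The procedure follows from this.

1. One value of b cannot reveal a dependence on b, so measure both polymers at 5, 30 and 100 mM calcium chloride.
2. Binding, washing and background all contribute to the reading, so hold each level throughout and give it its own blank.
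3. A full surface cannot show further binding, so a saturated denominator could hide a change. Dilute both polymers until they are below the plateau. The sandwich range of 100 to 0.78 ng/mL is only a starting guide for this reader.
4. Calcium chloride contributes three times its concentration to ionic strength, so the step from 5 to 30 mM adds 75 mM. If R changes, add 75 mM extra sodium chloride to the 5 mM buffer. Equal recovery points toward a general salt effect.

Nothing in this reasoning makes the largest R the true one. The mechanism is unresolved, and a low R at 5 mM represents weaker binding in that buffer.

Retain the working buffer if R is constant. Otherwise, report every R as buffer-dependent and use the one measured at your application's calcium level. A physiological conclusion always requires a measurement at physiological calcium.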